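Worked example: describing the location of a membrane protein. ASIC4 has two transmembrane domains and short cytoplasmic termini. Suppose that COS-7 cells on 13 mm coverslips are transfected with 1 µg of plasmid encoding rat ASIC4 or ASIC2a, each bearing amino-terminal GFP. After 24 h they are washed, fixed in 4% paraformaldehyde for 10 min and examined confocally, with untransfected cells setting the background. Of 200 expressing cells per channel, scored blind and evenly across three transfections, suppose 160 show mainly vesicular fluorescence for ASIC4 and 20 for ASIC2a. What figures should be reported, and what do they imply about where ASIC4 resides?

GFP reports the position of the channel to which it is fused, and an amino-terminal tag on either channel faces the cytoplasm. A tag there could conceivably disturb sorting or promote vesicle formation. However, ASIC2a has the same topology and carries the same tag at the same end, under the same transfection and fixation conditions, yet it is rarely vesicular. A general effect of GFP therefore cannot explain the contrast. The tag would have to redirect ASIC4 selectively in most cells, and nothing here points to that.

The figures to report are 160/200, or 80%, of cells with mainly vesicular fluorescence for ASIC4, and 20/200, or 10%, for ASIC2a. This is a difference of 70 percentage points, or eightfold. Give the three transfections' individual percentages as well, to show reproducibility. These are proportions of cells, and they do not measure the fraction of protein in vesicles.

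We conclude that GFP-tagged ASIC4 expressed in COS-7 cells resides mainly in intracellular vesicles, unlike ASIC2a. Naming that compartment would require co-labelling with organelle markers.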